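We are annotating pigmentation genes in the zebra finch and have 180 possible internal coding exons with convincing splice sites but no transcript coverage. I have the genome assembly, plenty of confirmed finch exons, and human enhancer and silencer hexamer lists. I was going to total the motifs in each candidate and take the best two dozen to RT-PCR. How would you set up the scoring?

Use each candidate's neighboring introns as its baseline. Totals also reflect regional composition, whereas true exons tend to differ locally, especially in silencers.

For each list, measure the fraction of bases covered in the exon (De), omitting 3 at either end, and across both 100-base flanks (Di), omitting the nearest 20 upstream and 6 downstream. Rank by (De − Di) / max(De, Di), assigning zero when nothing matches. High enhancer and low silencer values suggest real exons. The evidence is human, so first check that this separates confirmed finch exons from pseudo-exons.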